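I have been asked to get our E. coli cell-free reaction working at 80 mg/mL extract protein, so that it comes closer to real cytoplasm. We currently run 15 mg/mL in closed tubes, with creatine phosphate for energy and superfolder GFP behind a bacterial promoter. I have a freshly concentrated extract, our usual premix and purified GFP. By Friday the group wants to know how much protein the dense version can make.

My first instinct is to keep the premix and scan magnesium, but that could leave me with a fifth of our normal yield. The best nucleoside triphosphate (NTP) level climbs with extract concentration, so I need a premix without NTPs and a separate stock.

I will call 1 mM each of ATP and GTP plus 0.67 mM each of CTP and UTP 1×. After assaying extract protein, I will run 1×, 2× and 3× at both 15 and 80 mg/mL, with 80 mM creatine phosphate, 0.4 mg/mL creatine kinase and about 14 mM added magnesium. My bet for the dense tubes is 2×. The dilute tubes may get worse with extra NTPs, so they cannot choose the dose for me.

If yield is still climbing, I will continue toward 6×. Then I will retune magnesium, counting extract carryover. Because dense extract autofluoresces, I will quantify GFP bands from unboiled samples against standards on the same SDS-PAGE gel.

These doses rest on narrow evidence, so I will repeat on another day. I should promise only recovery toward our normal yield.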